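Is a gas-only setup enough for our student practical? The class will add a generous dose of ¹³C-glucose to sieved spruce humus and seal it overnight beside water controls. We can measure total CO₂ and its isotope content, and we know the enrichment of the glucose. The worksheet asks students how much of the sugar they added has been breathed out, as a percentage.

A hasty answer would count all the CO₂ as sugar, but your isotope readings take care of that. You would need nitrogen measurements if students were judging humus decomposition, as a big glucose dose reduces native respiration while gross nitrogen mineralisation jumps. Your worksheet asks only where the sugar went.

Have them find the sugar's share from atom% ¹³C: subtract the control CO₂ value from both the amended CO₂ and glucose values, and divide the first difference by the second. Multiply by total CO₂-carbon, express that as a percentage of added carbon, and keep your gas-only setup.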